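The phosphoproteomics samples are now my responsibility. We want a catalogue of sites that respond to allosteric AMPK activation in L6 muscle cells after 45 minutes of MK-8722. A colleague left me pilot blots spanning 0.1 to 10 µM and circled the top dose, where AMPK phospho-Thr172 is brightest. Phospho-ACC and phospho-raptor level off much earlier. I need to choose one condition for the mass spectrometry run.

I should choose by the substrates. Once they plateau, extra Thr172 phosphorylation is a warning, though no proof, that AMP is contributing. At the circled dose, MK-8722 can impair mitochondria, which would mix energy-stress sites into our catalogue.

I will read upward from the lowest lane and stop where ACC and raptor are strongly phosphorylated while Thr172 remains near vehicle, probably at or below 1 µM. Since that window can move with conditions, I will confirm that the pilot used our medium and 45-minute exposure before scaling up.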